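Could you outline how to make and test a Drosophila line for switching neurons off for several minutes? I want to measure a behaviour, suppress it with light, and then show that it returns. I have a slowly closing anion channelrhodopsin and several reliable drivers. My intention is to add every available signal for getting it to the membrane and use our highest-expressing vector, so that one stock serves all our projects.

Treat the signals and the vector as one decision. Improved trafficking lowers the expression required, and maximizing both can leave animals abnormal before you illuminate them.

1. Start a construct bearing trafficking and ER-export signals in 5×UAS, without translational boosters. If you can afford two, compare it with 20×UAS at one landing site. Do not count on mammalian Kv2.1 targeting to help.
2. For each driver, establish that dark-reared, retinal-fed animals behave like parental and no-retinal controls. Light sensitivity alone proves nothing about their health. If behaviour is off, eliminate light leaks and express less.
3. Activate gently, since slow channels accumulate in the open state. For Aion in larvae, try 460 nm at 0.08 mW/cm² for 30 seconds.
4. Use separate animals to confirm a clear reduction throughout your interval and recovery after immediate reset, with 595 nm at 7 mW/cm² for Aion.

Support for the weaker vector is limited to one opsin in one circuit. Some drivers may need more, but raise expression only when a normal baseline accompanies inadequate silencing.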